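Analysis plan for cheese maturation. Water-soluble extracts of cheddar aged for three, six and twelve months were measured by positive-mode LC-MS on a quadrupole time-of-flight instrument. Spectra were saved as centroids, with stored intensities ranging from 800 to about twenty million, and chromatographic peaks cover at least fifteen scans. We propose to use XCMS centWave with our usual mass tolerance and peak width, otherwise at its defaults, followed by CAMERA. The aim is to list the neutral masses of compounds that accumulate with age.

A hastily produced mass list can omit well-detected compounds when their adducts and fragments fail centWave's default prefilter, which requires three scans at intensity 100 or above. CAMERA then has only lone ions to work with. That happens on low intensity scales, such as those of centroided TripleTOF data. Our stored intensities begin at 800 and our peaks are well sampled, so recorded companions will pass. We will therefore retain `prefilter = c(3, 100)`, group and annotate as proposed, and treat leftover features as tentative [M+H]+ candidates.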